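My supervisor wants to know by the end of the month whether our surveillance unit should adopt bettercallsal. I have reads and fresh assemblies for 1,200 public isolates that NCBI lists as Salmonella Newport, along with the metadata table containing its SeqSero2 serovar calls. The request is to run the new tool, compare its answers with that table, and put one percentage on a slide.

First I must run SeqSero2 myself on all 1,200. NCBI's column came from that program, but I can't treat it as my own result. Several percent of calls could change, largely toward one serovar, and that could account for most of what would look like bettercallsal's mistakes. The evidence for that size is slim, and whether versions, settings or input type are responsible is unsettled, so I'll log mine and get my own rate.

Alongside it I'll run bettercallsal on the reads and SISTR on the assemblies. The stored call keeps its own column, as do SISTR's antigen, core genome MLST (cgMLST) and overall calls.

Every pair of columns gets a score of matches over isolates compared. I'll bin the conflicts by the other serovar named and the antigen that differs, keeping incomplete formulas apart. Samples with multiple bettercallsal serovars and SISTR quality warnings go aside as likely mixtures, since SeqSero2 might join one strain's O antigen to another's H antigens.

For each alternative serovar I'll fetch references, ideally laboratory-confirmed. They go into a tree with the disputed and undisputed isolates, built from fliC or fljB for a flagellar conflict or the rfb cluster for an O conflict. Then I'll cluster twice, once on cgMLST allele profiles and once on pangenome gene content.

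It will be tempting to let SISTR's cgMLST label decide. But it only names the closest reference, so it could say Newport for a relative with another flagellin. Seven-gene MLST could miss that too. Where local calls, the antigen tree and clustering agree against Newport, I'll relabel regardless. Where only genome similarity suggests another name, I'll write "unresolved", because that could be a separate Newport lineage or a mislabelled reference.

The slide will show agreement with stored and local calls, with and without unresolved groups. I'll call it concordance, as bettercallsal's reference labels also come from NCBI. I'll request antisera typing of any obtainable representatives and mention that Newport filed under other names was never sampled.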